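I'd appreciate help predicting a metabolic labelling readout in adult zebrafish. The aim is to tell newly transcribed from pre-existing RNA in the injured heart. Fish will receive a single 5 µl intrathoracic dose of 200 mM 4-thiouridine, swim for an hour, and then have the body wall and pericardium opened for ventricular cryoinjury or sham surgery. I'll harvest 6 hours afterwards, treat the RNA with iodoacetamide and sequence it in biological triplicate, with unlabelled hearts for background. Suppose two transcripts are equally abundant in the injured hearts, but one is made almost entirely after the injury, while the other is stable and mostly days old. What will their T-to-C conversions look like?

I start from the fact that this chemistry was developed on cultured cells bathed in a steady supply of 4-thiouridine. It relies on the label entering cells, becoming a triphosphate and remaining available while the RNA of interest is made. A fish given one injection has no such bath, so I wonder whether opening the body wall and pericardium could drain the dose just when it is needed.

The injection contains 1 µmol, which in a fish of roughly half a gram averages about 2 mM before clearance, well above usual culture concentrations. It is also delivered beside the heart, with an hour for a small nucleoside to enter tissue and circulation. Phosphorylated label is trapped inside cells. Surgery might spill some remaining fluid, but it would have to remove nearly all the usable supply to erase the contrast, which seems unlikely. Labelling may taper over the six hours, reducing conversions without making old RNA look new.

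I also consider that zebrafish are more polymorphic than a clonal line, so inherited T-to-C variants could mimic labelling. These recur at fixed positions, often in half or all of the reads, whereas true conversions are sparse and scattered. Masking variants with the help of the unlabelled hearts should handle them.

I therefore expect the injury-induced transcript to show clearly more T-to-C conversions, despite equal abundance. As a rough estimate, it might show from several tenths of a percent to a few percent of T positions converted, with some reads carrying multiple conversions and many carrying none because incorporation is incomplete. The stable transcript should sit near the unlabelled background, roughly 0.1% or less, with a small excess from its recently made fraction. Here, “new” means made since the injection, including the hour before injury.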